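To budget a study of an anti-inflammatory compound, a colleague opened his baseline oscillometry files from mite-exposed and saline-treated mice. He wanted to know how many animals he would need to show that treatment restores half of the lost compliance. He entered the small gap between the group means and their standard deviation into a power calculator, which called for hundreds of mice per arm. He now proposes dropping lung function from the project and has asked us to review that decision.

The decision is premature, because the calculation uses an endpoint that leaves almost nothing to restore. Mite exposure lowers oscillometric compliance by roughly 3%, and switching to partial loops only raises that to about 6%. Full-range compliance from degassed lungs drops by around 35%. Since sample size depends on the square of the ratio of noise to effect, the maneuver dominates his budget.

He should run a small exposed-versus-saline pilot within three days of the last dose. In deeply anesthetized mice, about five minutes of pure oxygen followed by five minutes of airway occlusion will degas the lungs, and this is terminal. He should inflate slowly to 40 cmH₂O, deflate to −10 cmH₂O, and take the deflation slope over a fixed window near 3–7 cmH₂O.

He can then recalculate n ≈ 16[SD/(fΔ)]² per arm, using the pilot's deficit Δ, its standard deviation SD, and f = 0.5. If SD were 40% of Δ, for example, he would need about 11 mice per arm. How much a drug can reverse is uncertain, so he should also cost a smaller f.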